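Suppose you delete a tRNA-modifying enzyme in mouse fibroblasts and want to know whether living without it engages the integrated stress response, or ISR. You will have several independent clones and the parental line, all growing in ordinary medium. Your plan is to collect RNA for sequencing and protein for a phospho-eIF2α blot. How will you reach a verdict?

Hold off on saying no, even if both assays come back flat. In human K562 cells lacking IGHMBP2, readouts of ATF4 translation climb modestly with no detectable gain in phospho-eIF2α, CHOP or ATF4 target transcripts. That pattern isn't established for your fibroblasts, but you should check for it.

You do that with a lentiviral reporter. One CMV promoter drives mApple behind ATF4's two upstream open reading frames, or uORFs, and a second drives EGFP. Transduce fewer than half the cells in each line, and sort every line the same way. Give some cells 250 nM thapsigargin overnight. A response tells you only that the reporter can see strong stress.

Now comes the part I most want you to remember. Every line, including the parent, gets DMSO or 500 nM of the ISR inhibitor ISRIB for 24 hours. Parental cells can respond too, so a drop in the mutant alone tells you little.

Run at least 4,500 cells per sample through the cytometer on each of four days. Divide each median mApple/EGFP ratio by that day's parental DMSO value, take logs, and test the genotype-by-treatment interaction. You are asking whether the drug narrows the gap. Look at each color as well. If only green changes, require the gap to vanish with a uORF-mutant reporter before crediting ATF4.

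Next, put the enzyme back as a TagBFP fusion, using TagBFP alone for comparison. Reversal links the signal to your deletion, though it names no pathway.

In K562 cells, the likely cause is persistent phosphorylation too faint to detect. Altered reinitiation after the uORFs could also do it, and these experiments won't distinguish them.

So choose your words accordingly. With an inducible reporter and ratios matching within daily scatter, write "no detectable activation." With an elevated ratio and a gap significantly narrowed by both drug and rescue, write "consistent with a mild ISR." For anything else, give the ratio and leave the pathway unnamed.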